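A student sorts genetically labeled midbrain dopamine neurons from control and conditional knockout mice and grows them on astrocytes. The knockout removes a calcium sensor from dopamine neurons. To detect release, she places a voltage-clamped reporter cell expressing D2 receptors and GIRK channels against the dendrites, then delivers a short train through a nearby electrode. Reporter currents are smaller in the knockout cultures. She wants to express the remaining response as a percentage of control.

**1. What could a hasty percentage get wrong in experiments of this type?**

It could credit dopamine neurons with another source's signal. In midbrain slices, an electrode also excites norepinephrine axons, whose transmitter activates D2 receptors. A dopamine neuron knockout leaves that input intact, making survival look too high. Slice experiments therefore compare genotypes during suppression with UK14,304, followed by reversal with idazoxan.

**2. Does her preparation call for those drugs?**

It does not. She plated sorted dopamine neurons on astrocytes, so the dish contains no norepinephrine axons for the electrode to excite. The direct comparison is sound.

**3. What should she calculate and conclude?**

She should average stable peaks for each recording, then average within each independent culture preparation. The percentage remaining is 100 × knockout mean / control mean, with a confidence interval obtained by bootstrapping preparations. Stimulation, reporter placement and reporter sensitivity to applied dopamine should match across groups. The answer describes the remaining D2 response, which may not be proportional to release and could reflect leftover calcium sensor protein.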